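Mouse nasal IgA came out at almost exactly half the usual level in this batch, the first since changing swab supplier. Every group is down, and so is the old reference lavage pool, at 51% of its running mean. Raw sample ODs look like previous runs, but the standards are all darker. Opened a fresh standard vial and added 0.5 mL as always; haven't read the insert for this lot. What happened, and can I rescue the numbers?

Almost certainly the new standard is twice as concentrated as you assumed, and yes, the numbers should be recoverable. Darker standards with unchanged sample ODs make everything calculate low. The old lavage pool never touched the new swabs, so they cannot explain its drop.

1. Read the insert and vial label first. This lot probably needs 1 mL, or contains twice the mass. Divide the stated mass by the 0.5 mL you added to get the true stock concentration.
2. If that differs from your assumption, enter the true standard concentrations and refit the curve from the raw ODs. For an exact twofold error, this amounts to doubling the results. Use the factor from the insert rather than one derived from the pool.
3. Check that the pool returns to its acceptance range. Doubling would put it at 102% of its running mean. Rerun any samples outside the usable curve, since the top standard may now be saturated and the lowest is twice as high.
4. If the insert is unchanged, suspect a dilution slip, such as loading neat stock as the top standard or missing the first twofold step. Prepare a fresh series and run it beside the suspect stock, an old-lot standard if available, the pool and a few samples.
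5. If a carefully prepared new vial still reads double, ask the supplier about the lot's assigned value. You can bridge the lots with a measured conversion factor, provided their curves are parallel, or rerun retained aliquots against a verified standard.

Comparisons between groups within this batch should hold either way, because they share the same scaling error. Keep the original results with a record of the correction, and relabel any leftover stock with its true concentration now, so the error doesn't carry into the next run.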